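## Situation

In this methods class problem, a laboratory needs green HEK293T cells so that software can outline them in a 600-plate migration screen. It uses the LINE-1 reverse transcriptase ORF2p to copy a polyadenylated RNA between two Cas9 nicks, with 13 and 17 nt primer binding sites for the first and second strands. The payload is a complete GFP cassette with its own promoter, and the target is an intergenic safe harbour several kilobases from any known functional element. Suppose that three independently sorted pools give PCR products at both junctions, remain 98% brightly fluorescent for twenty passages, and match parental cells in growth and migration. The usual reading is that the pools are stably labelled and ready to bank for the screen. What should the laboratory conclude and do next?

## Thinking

The requirement is a population that stays bright enough to outline and migrates like its parent. The question is whether the reported results could arise in pools that fail that requirement.

Lingering RNA or protein could make cells green without integration, but neither would survive twenty passages of dilution. Plasmid persistence deserves more thought, because HEK293T cells express SV40 large T antigen and can replicate plasmids carrying its origin. Such episomes are generally lost unevenly without selection, however, which fits poorly with three independent pools holding at 98% and giving products at both junctions.

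LINE-1 reverse transcription is known to produce truncated copies, and ORF2p can insert polyadenylated RNA at other sites. Junction PCR on a pool shows only that some cells carry each junction. Since the cassette brings its own promoter, an insertion elsewhere could glow just as brightly, and these data cannot distinguish a precisely edited pool from a mixed one. That alternative would undermine a claim about targeting accuracy. It does not undermine stable labelling, because the software outlines a green cell equally well wherever the cassette sits. Copies too truncated to express were unable to carry a cell through the sort.

Repair at the nicks could also leave small deletions or duplications around the primer binding sites. With no reading frame to preserve and no known functional element for several kilobases, these are unlikely to matter. A damaging insertion elsewhere remains possible in individual cells, but a consequential burden should have altered growth or migration, and both match the parent in all three pools. Isolating clones to obtain a clean genotype would introduce clonal variation in the very behaviour being screened.

Silencing is the remaining practical threat, and twenty passages of sustained brightness test it directly, over more culture than a screen supplied from banked vials should need.

The usual reading stands with high confidence. The laboratory should bank the pools as stably labelled cells and proceed with the 600-plate screen, without further characterisation of the insertions.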